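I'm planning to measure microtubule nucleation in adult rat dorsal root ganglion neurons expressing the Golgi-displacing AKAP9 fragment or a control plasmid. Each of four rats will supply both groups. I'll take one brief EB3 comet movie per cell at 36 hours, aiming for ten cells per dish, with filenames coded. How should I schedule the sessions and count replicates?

Variation between animals is the obvious concern, but each rat supplies its own control.

Your design does resemble those in which a construct's damage gets read as its function, as when a toxic protein seems to spread between neurons, possibly because dying terminals release its vector. That requires expression beyond what the cells tolerate. With this fragment, it happens in long regrowth recordings, where dying neurons inflate initiation failure. Those need fluorescently marked CRISPR knockout, which lowers AKAP9 by 48 hours and blocks initiation through 64.

Brief comet movies at 36 hours are within the fragment's established use, so go ahead. Time each nucleofection so that imaging centres on 36 hours, and alternate control and fragment dishes. Average the comet counts within each rat and condition, then analyse the four paired differences, treating animals as your replicates.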